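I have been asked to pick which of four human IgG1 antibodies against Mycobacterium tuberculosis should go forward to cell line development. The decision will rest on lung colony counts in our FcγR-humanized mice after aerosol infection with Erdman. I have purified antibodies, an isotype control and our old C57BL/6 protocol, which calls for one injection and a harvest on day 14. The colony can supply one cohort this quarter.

A ranking needs enough bacteria in the controls for good and mediocre antibodies to separate, so I should settle the harvest date first. Despite their C57BL/6 background, these mice can carry fewer lung bacteria than wild-type mice at two weeks without any treatment, catching up by about four. On day 14, all four candidates might look alike.

With one cohort, I will harvest on day 21. I will give 50 μg intraperitoneally the day before infection and again on day 10 to maintain exposure. Anti-human antibodies are little reason to finish sooner, since they tend to rise at four to five weeks, but I will compare baseline and terminal sera.

For 80% power, each group needs about 16 × (SD/difference)² mice, using this strain's SD and the smallest gap between candidates that matters, both in log10 CFU. Before ranking anything, I will confirm that control counts sit far enough above the detection limit to show the expected reductions.

Day 21 rests on limited evidence. When more mice are available, I should compare untreated animals of both strains at two, three and four weeks.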